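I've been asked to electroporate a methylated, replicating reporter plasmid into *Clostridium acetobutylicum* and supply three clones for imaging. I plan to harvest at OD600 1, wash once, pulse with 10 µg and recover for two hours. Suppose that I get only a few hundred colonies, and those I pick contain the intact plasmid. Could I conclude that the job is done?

The late harvest makes me pause, since older cultures may admit DNA less readily. Collecting five times the volume at OD600 0.2–0.25 and washing twice can give vastly more transformants. Labs differ on that, so I'd test it before attempting a library or an integration.

Poor uptake only costs me something, though, if I need many events or a rare one. I need three clones of a plasmid that replicates, and the classic method is adequate for that. So yes, I could. I'll harvest at OD600 1 as planned, restreak three colonies on selective medium, confirm the plasmid and hand them over.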